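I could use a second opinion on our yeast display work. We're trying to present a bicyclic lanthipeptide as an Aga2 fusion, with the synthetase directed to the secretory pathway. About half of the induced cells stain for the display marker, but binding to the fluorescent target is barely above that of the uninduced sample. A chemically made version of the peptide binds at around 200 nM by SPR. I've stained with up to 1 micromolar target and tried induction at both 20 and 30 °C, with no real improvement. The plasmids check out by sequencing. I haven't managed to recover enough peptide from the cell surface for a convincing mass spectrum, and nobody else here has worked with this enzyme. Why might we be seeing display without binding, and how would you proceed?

Most likely the yeast are displaying unmodified or incorrectly cyclized peptide. The marker only shows that the fusion reached the surface, and half the cells staining is normal. These synthetases evolved for the cytoplasm, so in the ER they may misfold, become glycosylated or meet the substrate too briefly, while its cysteines get trapped in disulfides. The next candidates are an obstructed or clipped peptide, then a problem with the binding assay.

Check the assay first because it's quickest. Put biotinylated synthetic peptide on streptavidin beads and stain with the same fluorescent target. If that fails, labeling may have damaged the target, or the complex is dissociating during washes, which is plausible at 200 nM. Try lightly biotinylated target preassembled on fluorescent streptavidin at about 100 nM tetramer, wash briefly on ice, and gate on marker-positive cells.

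If the beads bind, look at modification. Secrete a His-tagged version without the Aga2 anchor, with and without synthetase, and purify it from 100 to 500 mL of medium for LC-MS. Look for 18 Da losses, then reduce with TCEP and treat with N-ethylmaleimide. Each uncyclized cysteine adds 125 Da, which matters because ring closure itself is mass-neutral. Also blot the tagged synthetase with and without Endo H to check expression and glycosylation.

If modification is poor, add an ER retention signal to the enzyme if it lacks one, remove glycosylation sites where needed, and express it before inducing the peptide. If modification is complete, try the opposite Aga2 orientation, a longer linker or leader removal, since your synthetic peptide presumably has no leader. Tags on both sides will reveal clipping, for which Kex2 cleavage after paired basic residues is the usual suspect. Correct mass still doesn't guarantee the same ring pattern or stereochemistry as your standard.

I'd give this four to six weeks, then move to phage display with modification in the E. coli cytoplasm, where these enzymes are much better established.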